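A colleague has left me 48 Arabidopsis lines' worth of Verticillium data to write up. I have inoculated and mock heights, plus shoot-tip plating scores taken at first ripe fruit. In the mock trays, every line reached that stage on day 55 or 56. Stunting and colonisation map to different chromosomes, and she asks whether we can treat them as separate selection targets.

Traits with separate loci can still correlate when both follow development time, as when slow families are more stunted yet less colonised. That requires lines that develop at different speeds. These all matured within a day of each other, so there is essentially no timing difference to connect the traits, and I have nothing to adjust for. I'll divide inoculated height by mock height, plot that against colonisation, and report the ordinary correlation with its interval. I expect little association, and I'll tell her to go ahead with selecting each trait separately.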